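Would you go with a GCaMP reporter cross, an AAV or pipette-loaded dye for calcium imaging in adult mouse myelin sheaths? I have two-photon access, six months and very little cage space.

I would use an AAV, because it lets you buy adult wild-type mice as needed and start imaging about a month after injection. A reporter cross could consume four or five of your six months, and most of your cages, before producing usable adults.

Choose a membrane-targeted indicator such as Lck-GCaMP6s under an MBP or MAG promoter, since sheaths contain very little cytoplasm. AAV8 or the oligodendrocyte-preferring Olig001 capsid would be reasonable. Order now, as custom packaging can take one to two months. If it fits, include a red marker for finding silent sheaths and correcting motion.

Pilot two dilutions in three or four mice, starting around 10¹² to 10¹³ genomes per ml. Inject 200 to 300 nl at about 50 nl per minute, 200 to 300 µm deep in somatosensory cortex, and fit a cranial window in the same surgery if imaging in vivo. After three to four weeks, image layer 1 at 920 to 940 nm and 2 to 5 Hz. Record for at least ten minutes per field, preferably awake, because adult events can be sparse and anaesthesia may suppress them. Keep the power low, as photodamage itself raises calcium.

Stain the pilot tissue for ASPA or CC1, MBP and NeuN before committing further. Neuronal leakage is the main trap, because a labelled axon inside a sheath can pass for a myelin signal. If you see it, lower the dose first.

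Pipette loading is my fallback if the virus has not worked by month three, and the better choice if you already patch well and need only acute slices. Use 100 to 200 µM OGB-1 or Fluo-4 salt with Alexa 594, omit EGTA, and allow 20 to 30 minutes for filling. Expect few cells per day. The cross wins only if a neighbour can supply adult Plp-CreER mice already carrying a GCaMP reporter. Even then, first check that you can see sheaths live in one induced mouse. In NG2-CreER;GCaMP3 mice, fluorescence can fade with maturation until myelinating cells are hard to find, though other lines may not share this problem.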